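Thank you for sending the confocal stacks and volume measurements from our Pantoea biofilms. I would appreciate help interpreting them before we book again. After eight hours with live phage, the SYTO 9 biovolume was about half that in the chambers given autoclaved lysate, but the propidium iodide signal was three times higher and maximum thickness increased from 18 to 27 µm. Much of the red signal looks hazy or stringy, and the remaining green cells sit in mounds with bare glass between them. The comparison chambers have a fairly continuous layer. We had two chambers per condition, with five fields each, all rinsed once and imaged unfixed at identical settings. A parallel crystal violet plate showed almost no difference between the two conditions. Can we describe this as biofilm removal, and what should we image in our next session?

Not yet. I would report lower SYTO 9 biovolume than with autoclaved lysate, with restructuring, consistent with lysis. The hazy, stringy red signal is probably released DNA, and crystal violet stains debris too, which would explain the unchanged plate. Bare glass suggests local clearance, but propidium iodide can displace SYTO 9, and maximum thickness may reflect a single mound.

Next session, I would image:

1. Both conditions before dosing and at eight hours, before and after rinsing, to distinguish clearance from loosening.
2. Chambers given an equal volume of plain medium, as your baseline. Heated lysate can itself increase biofilm, exaggerating apparent removal. This varies between systems, so check your autoclaved chambers against these.
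3. Parallel chambers given DNase I (about 100 U/mL, 30 minutes, with magnesium and calcium) or buffer before staining. Loss of haze would confirm extracellular DNA.
4. Single-stain controls, scanned sequentially, to check bleed-through.

Measure coverage and mean thickness across three independent cultures, since fields are subsamples. Confirm killing with washed viable counts.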